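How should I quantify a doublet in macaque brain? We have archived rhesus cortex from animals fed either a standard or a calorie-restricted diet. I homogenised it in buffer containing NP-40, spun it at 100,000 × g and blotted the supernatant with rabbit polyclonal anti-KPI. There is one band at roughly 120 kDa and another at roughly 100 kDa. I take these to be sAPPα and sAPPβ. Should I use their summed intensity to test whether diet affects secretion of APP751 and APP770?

Don't sum them yet, because that doublet may not be sAPPα and sAPPβ. In human cortex, anti-KPI can pick up a band near 100 kDa that neither cleavage-specific antibody recognises. It might be immature APP or APLP2, which also carries a KPI domain. Including it could hide or imitate a diet effect. The evidence rests on one antiserum and a little human material, so make the assignment yourself in macaque.

1. Confirm that your antibodies recognise macaque APP, then separate pooled extract on a 7.5% gel.

2. Probe with your rabbit anti-KPI and a mouse antibody specific for the cleaved end of sAPPα, using two fluorescence channels. Put anti-sAPPβ on parallel lanes if it is also from rabbit.

3. Find the KPI band that coincides with the upper sAPPα band and note its ladder position. The lower sAPPα band comes from APP695, which has no KPI domain, so lying near it proves nothing.

4. If the lower KPI band is unaccounted for, measure only the upper one. Use a tight box of constant size, with its bottom at the trough between the bands, and take background away from both. Log the lower band as unidentified. Settle how to treat merged lanes before revealing the diets.

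5. Normalise to your loading measure, such as total protein, and check the box against the overlay on every co-probed membrane.

Call the result APP-KPI immunoreactivity. Your NP-40 solubilised full-length APP, and the spin will not have removed it. It is only about 5–10 kDa heavier than the secreted forms, and glycosylation blurs that gap, so all of them can share the upper band.

To address secretion, quantify the upper band seen by each cleavage-specific antibody. You could also prepare detergent-free, high-speed supernatants, provided an antibody to APP's intracellular C-terminus confirms that full-length protein is absent.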